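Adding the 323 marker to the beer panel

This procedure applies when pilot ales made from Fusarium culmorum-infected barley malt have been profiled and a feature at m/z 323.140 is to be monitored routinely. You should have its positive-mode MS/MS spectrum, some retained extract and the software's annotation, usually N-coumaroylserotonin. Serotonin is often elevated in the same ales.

1. Read the ale's acyl fragment first, because isomers can share mass, broadly similar spectra and a rise with serotonin. Coumaroylserotonin gives 147.044, but expect cinnamoyl at 131.050 here, placing the extra oxygen on the amine half.
2. If you find cinnamoyl, optimize 323.1 → 131.05 on extract, since settings from coumaroylserotonin could miss the marker.
3. Spike in authentic coumaroylserotonin while also recording 323.1 → 147.04. A separate peak in that channel rules out the annotation.
4. Label the marker putative and recheck each new matrix, because the amine is unconfirmed and the evidence is limited.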